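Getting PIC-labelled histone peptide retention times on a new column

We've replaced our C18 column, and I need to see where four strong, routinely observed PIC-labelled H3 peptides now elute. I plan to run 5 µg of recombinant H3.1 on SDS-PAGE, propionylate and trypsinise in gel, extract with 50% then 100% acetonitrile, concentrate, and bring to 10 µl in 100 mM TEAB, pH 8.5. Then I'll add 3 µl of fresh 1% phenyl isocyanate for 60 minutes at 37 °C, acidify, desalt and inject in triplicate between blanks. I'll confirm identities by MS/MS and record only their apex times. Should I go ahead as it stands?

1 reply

The first thing I'd ask is whether recombinant H3.1 contains the peptides you want. Assuming it was made in E. coli, it has none of the acetylation or methylation of cellular histones, so you will get the unmodified forms with propionylated lysines. It also won't supply the H3.3 version of residues 27 to 40. That would matter if you were mapping particular marks or variants, but you describe four strong, routine H3 peptides and have picked this protein as their source, so I take them to be the ordinary backbone peptides. Once derivatised, those are the same molecules whichever organism made them.

Next is what else could consume the isocyanate. The gel brings Tris and glycine, and the protein stock may bring its own additives, but small amines largely leave during the washes and solution changes of an in-gel preparation. Your 3 µl of 1% PIC is roughly 275 nmol, while 5 µg of H3 is about a third of a nanomole, giving only several nanomoles of new N-termini. TEAB is a tertiary amine buffer and won't compete as those contaminants would. Even allowing for hydrolysis, you should make plenty of labelled peptide.

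Incomplete propionylation, side reactions on serine or threonine, and uneven extraction could all distort a quantitative comparison. Here they mostly cost signal or add peaks, without moving the correctly derivatised species. An isomer could be mistaken for your target by mass alone, but you are already assigning the peaks by MS/MS.

Finally, a single protein digest is a simpler matrix than your usual samples, and fresh C18 can drift over its first few injections. Under the same gradient, matrix shifts should be small for the purpose of finding strong peaks again. Your triplicates will show any settling, and the blanks will show carryover.

So yes, go ahead as it stands. I'm confident this will give you the four apex times you need.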